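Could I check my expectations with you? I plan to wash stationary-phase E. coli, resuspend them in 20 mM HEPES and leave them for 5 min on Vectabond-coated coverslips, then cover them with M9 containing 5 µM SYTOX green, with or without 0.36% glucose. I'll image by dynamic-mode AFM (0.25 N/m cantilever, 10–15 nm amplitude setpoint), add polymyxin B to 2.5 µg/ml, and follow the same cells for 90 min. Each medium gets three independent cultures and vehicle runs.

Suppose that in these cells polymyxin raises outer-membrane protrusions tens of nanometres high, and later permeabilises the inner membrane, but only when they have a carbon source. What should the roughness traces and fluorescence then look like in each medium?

Let's follow the cells through the preparation and ask whether anything feeds them or damages them before polymyxin arrives. HEPES is not a carbon source for E. coli, and neither the bound silane nor micromolar dye offers a meal. Carried-over nutrients or internal reserves could blur the comparison, but they would have to sustain envelope activity through washing, mounting and imaging. In washed stationary-phase cells, we would expect a small, brief response at most.

Next, dilute HEPES lacks divalent cations, and Vectabond presents a positively charged surface, so together they could stress the outer membrane. However, the buffer exposure is short, M9 restores salts and magnesium, and the coating touches the underside while we image the top. SYTOX is cationic too, but at 5 µM it is unlikely to add much competition for LPS beyond the millimolar magnesium already there. Damage large enough to matter would show as early staining or roughening in the vehicle runs.

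Finally, could the tip erase or create the features? Stiffness times amplitude gives a rough force scale of 3–4 nN, although the actual tapping force is usually well below that. We might flatten or dislodge some soft protrusions, but features tens of nanometres high should still stand out against a background of a few nanometres.

So with glucose, we expect roughness to rise clearly after polymyxin addition, probably over minutes to tens of minutes, and perhaps level off as protrusions accumulate and shed. SYTOX fluorescence should stay low initially and then climb in individual cells after they have roughened, with staggered onsets giving a gradual rise in the positive fraction. Without glucose, roughness should stay near baseline and cells should remain dark for the 90 minutes, apart from the occasional already dead cell. Vehicle runs should stay essentially flat and dark in both media.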